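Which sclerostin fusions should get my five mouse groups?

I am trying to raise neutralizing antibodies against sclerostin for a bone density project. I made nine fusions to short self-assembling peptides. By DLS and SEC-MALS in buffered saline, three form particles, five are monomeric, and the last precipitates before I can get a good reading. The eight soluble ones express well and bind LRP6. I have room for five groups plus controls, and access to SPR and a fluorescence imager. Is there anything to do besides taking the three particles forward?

Yes. Most importantly, keep the five monomers in contention. A fusion can look monomeric by both methods yet induce much better titers and neutralization than unfused antigen. Weak oligomers might be favored in crowded tissue, or the peptide might interact with antigen-presenting cells, though neither is proven. Require assembly only if you need a defined particle or an epitope that depends on it.

1. Drop the precipitating construct, and any with poor purity, inadequate yield or lost binding. Record sizes without setting a minimum, and keep the monomeric fractions.

2. Look for avidity by SPR. Immobilize LRP6, inject each fusion and unfused sclerostin at equal molarity, such as 200 nM for two minutes, and follow dissociation for fifteen minutes. Plot ln(R/R0) against time, where R is the response and R0 its value at the start of dissociation. For simple binding, the slope is −koff. Run about six repeats, since a real difference may barely exceed the scatter. A shallower slope or stronger receptor ELISA signal is encouraging, but lacking either does not disqualify a construct.

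3. If you can spare a few mice, inject comparably dye-labeled fusion and unfused antigen into opposite footpads. Image the popliteal nodes for at least 72 hours and compare within animals. A reading at 24 hours alone can rank them backward.

4. Fill the groups using those hints, prior evidence that each peptide assembles, and variety of peptide type. I would include at least two monomers. Break ties toward small or shielded scaffolds, which tend to attract fewer antibodies against themselves.

5. Immunize alongside unfused sclerostin with identical domain boundaries, matching dose and adjuvant. Measure neutralization, antigen titers and anti-scaffold titers, and let these decide.

The evidence here is narrow, and neither dissociation nor retention is a validated predictor. Afterward, plot each screening measurement against neutralization to see whether any helped.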